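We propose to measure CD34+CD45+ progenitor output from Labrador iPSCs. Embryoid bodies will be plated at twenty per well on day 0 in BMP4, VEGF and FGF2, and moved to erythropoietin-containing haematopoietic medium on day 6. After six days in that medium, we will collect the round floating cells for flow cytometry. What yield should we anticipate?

Review: The proposal judges a developing process at one late moment. Where the thing measured is continually replaced, its peak can pass unseen. In mice given a damaging dose, heart injury markers can be back to normal by the time the animals look ill, probably because release has subsided and the blood has cleared.

Your floating cells are a similarly late sign. I expect plenty of them on day 12, increasingly erythroid, with few or no double-positive cells. You might then discard a perfectly capable line.

With this protocol, dog progenitors are already emerging at the medium change. They are most evident on days 6–7 and can be absent by day 9, for reasons nobody has established. Please move the harvest to day 7, about a day after round cells first appear. The evidence is narrow and gives no dependable yield, so stain your line daily on days 5–9. Examine floating and attached cells separately, and calculate double-positive cells per well before promising a number.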